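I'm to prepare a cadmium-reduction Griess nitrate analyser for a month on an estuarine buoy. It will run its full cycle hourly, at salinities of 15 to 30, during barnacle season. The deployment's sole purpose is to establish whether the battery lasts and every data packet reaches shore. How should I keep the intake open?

A copper guard is the conventional answer, and it would put a leaching material ahead of a sensitive reaction. Substances acquired on the way in can stifle detection without affecting the onboard standards. With this chemistry, copper can pull estuarine readings down by 20–90%, probably through Cu(I) attacking the dye's diazonium precursor.

That may well happen here. To mislead me, though, it needs a conclusion that rests on concentration, and mine rest on battery voltage and packet counts. The pumps run the same cycle however pale the dye, and a low number transmits as well as a correct one.

I'll fit the ordinary copper guard, run the hourly schedule, log the voltage, and compare packets received with packets sent at the month's end.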